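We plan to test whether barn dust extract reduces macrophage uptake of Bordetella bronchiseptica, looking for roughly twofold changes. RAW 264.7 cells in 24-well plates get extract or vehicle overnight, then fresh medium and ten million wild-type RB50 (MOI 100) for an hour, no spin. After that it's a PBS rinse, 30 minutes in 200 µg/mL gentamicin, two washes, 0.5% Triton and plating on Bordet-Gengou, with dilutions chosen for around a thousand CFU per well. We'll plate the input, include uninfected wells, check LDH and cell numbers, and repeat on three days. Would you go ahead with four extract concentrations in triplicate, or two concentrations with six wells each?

Ten million bacteria at MOI 100 meet about a hundred thousand macrophages, and the expected recovery is a thousand CFU. The signal is therefore one ten-thousandth of the inoculum, so even rare survival outside cells matters.

During the hour without a spin, most bacteria remain suspended, while some adhere to macrophages or plastic and a few are internalised. One rinse leaves the adherent bacteria and a film of medium. If just one percent remains, a hundred thousand extracellular bacteria enter the gentamicin step. The concentration is high, but killing requires drug uptake and time, and thirty minutes may be insufficient for attached or clumped Bordetella. Even a 99 percent kill would leave a thousand survivors. The washes then remove the antibiotic, Triton releases whatever is still attached, and those survivors form colonies indistinguishable from internalised bacteria.

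These figures are illustrative, but they show that background could rival the entire signal. It could flatten a twofold reduction, or turn an effect of extract on adhesion into an apparent effect on uptake. Input plating and uninfected wells cannot reveal it.

Meanwhile, the macrophages face RB50's type III secretion system, which can permeabilise them and admit gentamicin. The planned LDH and cell counts address that risk, as well as overnight extract toxicity. The medium change makes direct action of the extract on bacteria unlikely. As for layout, the three days are the independent replicates, so six wells would mostly refine technical precision, while four concentrations would show whether the response follows dose.

Use four concentrations in triplicate, after one pilot of the killing step. Run vehicle and extract wells with and without cytochalasin D to block uptake, carrying them through the full procedure with 30, 60 and 120 minutes of gentamicin. If blocked wells give less than about a tenth of the unblocked counts at 30 minutes, proceed unchanged. Otherwise, adopt the shortest exposure that achieves this, and if none does, hold the dose series until another killing step, such as polymyxin B, meets that standard.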